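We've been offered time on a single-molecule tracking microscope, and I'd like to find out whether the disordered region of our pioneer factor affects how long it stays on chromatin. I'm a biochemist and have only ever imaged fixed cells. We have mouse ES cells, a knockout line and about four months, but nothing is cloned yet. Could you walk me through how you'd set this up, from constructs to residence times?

I'd compare HaloTagged full-length and ΔIDR proteins in your knockout, using long exposures to blur out diffusing molecules.

1. In month one, clone both into PiggyBac vectors with inducible expression, preserving nuclear localisation signals. Make N-terminal and C-terminal Halo fusions of each, because a tag that is harmless on full-length protein might obstruct a surface the deletion relies on. Include a DNA-binding mutant for nonspecific binding and H2B-Halo for bleaching and drift.
2. In month two, make stable pools, sort for matched, near-endogenous expression, and check that full-length rescues a known target. Book a pilot session now, since labelling takes practice.
3. In month three, plate on laminin-coated glass dishes. Start with 10 to 50 pM JF549 Halo ligand for 15 minutes, wash thoroughly, and adjust to a few spots per nucleus.
4. Image in phenol red-free medium at 37 °C with CO2, using low-power HILO (inclined) illumination and 500 ms frames. Collect about 20 cells per construct on each of three days, always including H2B at identical settings.
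5. In month four, track with TrackMate, plot dwell-time survival curves and correct against H2B. Compare whole curves, treating days as replicates, because absolute residence times depend on the fitted model. Check that any difference holds with Halo at either end before attributing it to the IDR.

If your factor's curve overlaps H2B's, bleaching is limiting, so add dark intervals. Also collect 10 ms movies with brighter illumination and estimate bound fractions using Spot-On, since the IDR may change how often the factor binds without changing how long it stays.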